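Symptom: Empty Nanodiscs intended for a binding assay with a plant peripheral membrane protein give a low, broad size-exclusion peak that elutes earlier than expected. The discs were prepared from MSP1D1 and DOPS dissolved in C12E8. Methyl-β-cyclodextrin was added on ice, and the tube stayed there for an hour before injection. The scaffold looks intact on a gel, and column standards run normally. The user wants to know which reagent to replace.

Blaming a reagent would overlook the likeliest cause, which is the hour on ice. DOPS is fluid at that temperature, but fluidity does not ensure good assembly. Cyclodextrin probably captures detergent faster than cold lipids can redistribute, leaving fewer and less uniform discs. Waiting longer in the cold is not a dependable cure.

Repeat the preparation with the same stocks in glycerol-free buffer.

1. Total the C12E8, including that in the lipid stock. Its concentration in mM is 18.6 times its percentage (w/v).
2. Prewarm the mixture at 30 °C for 5 minutes.
3. Add one mole of cyclodextrin per mole of detergent all at once, and mix immediately. An excess can strip lipid.
4. Keep it at 30 °C for 10 minutes for 100 µl, or 15 minutes at millilitre scale.
5. Only then chill it, spin at 100,000 × g for 20 minutes at 4 °C, and run the column cold without detergent.

Look for a taller, narrower, later peak at 280 nm. If it remains broad, titrate the lipid-to-scaffold ratio next.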